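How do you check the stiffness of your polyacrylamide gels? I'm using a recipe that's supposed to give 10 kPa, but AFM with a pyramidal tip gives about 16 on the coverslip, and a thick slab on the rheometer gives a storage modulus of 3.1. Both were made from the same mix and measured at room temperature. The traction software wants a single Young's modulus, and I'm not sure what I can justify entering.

I'd enter 9.3 kPa. Assuming your 3.1 is in kPa, it is a shear modulus, and E = 2G(1 + ν) gives 9.3 kPa with a Poisson's ratio of 0.5, close to your recipe. Use the same ratio in the software, and check that the storage modulus is flat across low strains and frequencies.

The AFM value is less convincing because pyramidal tips often overestimate soft gel stiffness, through errors in tip geometry and contact point. A thin gel can also read high because of the glass.

To check the actual substrates, indent fully swollen gels in PBS with a 5 to 10 µm spherical probe, staying below 1 µm and 10% of the thickness. If that reproducibly differs, use it instead. Tractions scale linearly with modulus, so rescaling is easy.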